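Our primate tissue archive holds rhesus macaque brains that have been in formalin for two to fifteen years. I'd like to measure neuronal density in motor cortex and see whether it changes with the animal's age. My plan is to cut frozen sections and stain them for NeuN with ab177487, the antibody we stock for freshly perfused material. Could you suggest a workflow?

Test mouse monoclonal ab104224 beside your stock antibody before committing the series. In free-floating human prefrontal cryosections, ab177487 all but stops labeling neurons by five years in formalin, whereas ab104224 still works at twenty. That contrast is not established in macaque motor cortex, and labs disagree even about human material, but success on fresh brains cannot validate your archive.

Use adjacent sections from the fifteen-year brains, plus briefly fixed macaque cortex and no-primary controls. Borrow the human recipe, beginning with 20 minutes in tubes of 10 mM sodium citrate, 0.05% Tween 20, pH 6.0, immersed in boiling water. Cool on ice and apply each primary at 1:5,000 for 18 hours at room temperature. Add the species-appropriate biotinylated secondary, then avidin-biotin complex, then glucose oxidase-nickel-DAB for 10 minutes.

Should both fail only in stored brains, try different antibodies, dilutions or retrieval. Should fresh tissue fail too, examine your reagents. Keep ab177487 if it labels abundantly at both extremes and matches ab104224, and switch if ab104224 labels more. Then balance storage time across your age groups.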